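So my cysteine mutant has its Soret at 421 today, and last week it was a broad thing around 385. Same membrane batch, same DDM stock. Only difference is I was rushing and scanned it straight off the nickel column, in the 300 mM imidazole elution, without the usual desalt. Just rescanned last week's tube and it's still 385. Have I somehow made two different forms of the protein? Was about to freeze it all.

It's almost certainly the same protein with imidazole bound. Your 385 nm band suggests high-spin heme with an open coordination site, and imidazole binding makes it low-spin, shifting the Soret to 421.

1. Desalt an aliquot into last week's buffer and rescan. It should return to 385, though it may take two passes.
2. Add 300 mM imidazole at matched pH to some of last week's sample, which should move to 421.

If both behave, desalt the rest and freeze it. If 421 persists, dialyze overnight and check for a sharp band near 560, which would indicate reduced heme. Compare Soret/A280 with last week's afterward, since imidazole can pull heme from a weakened site.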